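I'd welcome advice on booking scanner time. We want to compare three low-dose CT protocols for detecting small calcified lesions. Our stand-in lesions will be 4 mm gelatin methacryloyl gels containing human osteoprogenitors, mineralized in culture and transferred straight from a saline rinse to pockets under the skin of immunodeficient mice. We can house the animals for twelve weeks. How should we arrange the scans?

You are creating a signal at one time and reading it at another, so consider what maintains it in between. When supply tails off and clearance continues, waiting weakens a signal. In manganese tracing of mouse brain, even distant targets can light up within hours and fade by the following day, probably because the injection site empties while removal goes on.

Your signal is mineral, and your gels carry no added bone inducer. They may retain cell-made growth factors that support it briefly, though that explanation is untested. If you scan late, all three protocols could look insensitive because the lesions have gone.

Without BMP-2, expect mineral in these implants during weeks 1–3, and little or none from about week 5. Confirm visibility by CT before surgery, then run all three protocols together at weeks 1, 2 and 3. Finish by week 3 and verify the mineral histologically. The window rests on few animals and may vary with donor, so check it first in a small pilot scanned weekly through week 5. If you want lesions that last into the third month, add BMP-2 at implantation.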